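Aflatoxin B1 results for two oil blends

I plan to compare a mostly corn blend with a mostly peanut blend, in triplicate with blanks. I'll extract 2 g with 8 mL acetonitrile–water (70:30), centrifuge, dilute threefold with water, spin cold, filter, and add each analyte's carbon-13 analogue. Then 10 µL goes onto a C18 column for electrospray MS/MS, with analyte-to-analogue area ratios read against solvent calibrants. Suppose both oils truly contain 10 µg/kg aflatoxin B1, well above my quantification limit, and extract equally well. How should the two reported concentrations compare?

The two reported concentrations should agree within replicate scatter, and both should be near 10 µg/kg if extraction is nearly complete.

Corn and peanut oils could leave different components in the extract and suppress or enhance ionisation by different amounts. However, carbon-13 aflatoxin B1 co-elutes with the native compound and experiences the same effect. If one matrix halves the analyte signal, it also halves the analogue signal, leaving the ratio unchanged and solvent calibration valid. Being well above the quantification limit gives you room for such signal loss.

Because you add the analogue after extraction, it does not correct extraction losses, but these are equal here and would lower both results alike.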